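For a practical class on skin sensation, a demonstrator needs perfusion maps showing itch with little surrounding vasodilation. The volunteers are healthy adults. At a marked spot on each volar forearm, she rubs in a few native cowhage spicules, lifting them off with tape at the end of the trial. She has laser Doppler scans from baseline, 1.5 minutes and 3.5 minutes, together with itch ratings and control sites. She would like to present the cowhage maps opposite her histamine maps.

The usual approach is to treat cowhage as a stimulus that itches without widespread flare, and its flaw is that this holds for only one delivery route. When an extract is injected, the vasodilated area grows roughly tenfold, probably because the solution reaches deeper mechano-insensitive C-fibres. An experiment requiring injection would call for β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL.

Here, however, the demonstrator rubbed in spicules. Their tips act superficially, and no extract was deposited deeper in the skin. Cowhage is therefore an appropriate choice, and she can proceed as intended.

For each scan after application, she should count the pixels that exceed baseline noise and multiply by the area of one pixel. The larger of the two values represents that trial. She can expect a local patch of around 1 cm², sometimes slightly more, which she should judge against her control and histamine sites. After the routine review of any trial with spreading redness or peak itch below 1 out of 10, the maps are ready for the class.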